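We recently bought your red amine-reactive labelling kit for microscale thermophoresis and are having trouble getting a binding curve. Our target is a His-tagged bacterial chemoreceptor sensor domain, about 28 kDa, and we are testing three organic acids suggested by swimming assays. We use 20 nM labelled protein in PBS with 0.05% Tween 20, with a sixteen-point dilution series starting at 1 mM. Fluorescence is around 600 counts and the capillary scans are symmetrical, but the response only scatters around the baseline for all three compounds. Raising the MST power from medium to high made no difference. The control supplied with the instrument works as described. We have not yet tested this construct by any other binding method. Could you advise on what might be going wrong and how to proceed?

Most likely, 1 mM is too low, as chemoreceptors can bind organic acids with millimolar affinity. Try titrating from 20 to 50 mM, neutralising the stocks, matching buffer pH and running a sodium-matched salt control.

Alternatively, lysine labelling may disrupt binding, or binding may barely affect the dye. His-tag labelling with RED-tris-NTA is worth trying, although chelators such as citrate can strip its nickel.

The quickest way to distinguish these is a thermal shift on unlabelled protein with 1 and 10 mM ligand. A clear melt confirms folding, and stabilisation at 1 mM points towards the label.

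If nothing shifts, dialyse against four changes of buffer and retest the same acids. A tightly bound host metabolite can mask binding, though this is a long shot for your domain. Then try ITC with about 100 µM dialysed protein. If that is also negative, sensing may require another receptor, a periplasmic binding protein or a dimer your construct cannot form.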